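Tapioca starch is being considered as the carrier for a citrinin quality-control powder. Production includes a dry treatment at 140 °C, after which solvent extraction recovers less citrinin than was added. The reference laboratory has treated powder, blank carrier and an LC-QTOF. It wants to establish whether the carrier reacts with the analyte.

Consider the possible fates of a heated citrinin molecule. It may survive, decompose or join a starch chain. The last two both lower recovery, so only detecting an attached product distinguishes them. Replacing tapioca with methyl glucoside will not settle this, because that compound can promote decomposition while leaving scarcely any recognizable conjugate.

It follows that the polymer itself must be broken down. Incubate 100 mg treated powder in 2 mL water with 100 µL thermostable α-amylase for half an hour at 95 °C. Cool, combine 200 µL supernatant with 800 µL acetonitrile, centrifuge, and dilute twofold with water.

Next, derive the target. Citrinin (C₁₃H₁₄O₅) plus glucose (C₆H₁₂O₆) minus water gives C₁₉H₂₄O₁₀, but this ester is hardly seen. Removing CO₂ gives C₁₈H₂₄O₈, whose protonated mass is 369.1544. Another glucose unit gives 531.2072.

Accept peaks within 5 ppm that precede citrinin, exceed twice the digested blank, and are missing from citrinin heated alone. The assignments remain provisional, so check for the 207.102 fragment.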